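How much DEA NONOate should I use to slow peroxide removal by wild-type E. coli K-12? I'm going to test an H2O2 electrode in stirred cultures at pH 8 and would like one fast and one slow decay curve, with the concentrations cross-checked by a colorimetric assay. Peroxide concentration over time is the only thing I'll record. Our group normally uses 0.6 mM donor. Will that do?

The standard choice is 0.6 mM, and its weakness is that it misses NO-enhanced killing in catalase-deficient mutants at submillimolar peroxide. That concerns survival in cells without catalase. Yours have the enzyme, and you are measuring how quickly peroxide disappears.

Catalase inhibition rises with donor dose, from roughly half at 0.06 mM to almost complete at 0.6 mM, so cutting back would only bring your curves closer together. Record matched cultures with and without donor, starting from the same peroxide concentration, and stay with 0.6 mM.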